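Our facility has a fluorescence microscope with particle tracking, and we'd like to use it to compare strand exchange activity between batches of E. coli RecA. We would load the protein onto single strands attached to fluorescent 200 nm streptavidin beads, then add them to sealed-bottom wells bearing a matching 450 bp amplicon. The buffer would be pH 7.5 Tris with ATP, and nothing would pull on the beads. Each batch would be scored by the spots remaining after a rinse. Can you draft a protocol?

A spot remains when a diffusing filament meets an anchored target and forms a joint that outlasts the rinse. Your count therefore depends on the target as well as the enzyme. Short blunt amplicons give around a third of the stable tethers that tailed targets do at pH 6.5. For pH 7.5 the guide is bench experience, which points to almost none, so good batches could look dead. Build a target with two tails.

1. Choose a 5′-digoxigenin anchor that is the complement of the 5′-biotin invading strand. Shorten the outgoing strand so that 35–40 bases remain single-stranded at both ends of the anchor.
2. For each of the three strands, run a PCR with a 5′ phosphate on the primer for its unwanted partner. Incubate 10 µg of product with 50 U lambda exonuclease in 100 µL for 3–4 hours at 37°C.
3. Purify the strands on a gel, anneal the anchor with the outgoing strand, and run a second gel purification. Add this at less than 1 nM to anti-digoxigenin wells blocked with BSA.
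4. For each batch, combine 2 µM RecA, 0.5–1 nM invading strand, 300 pM beads, 10 mM magnesium acetate, 2 mM ATP and ATP regeneration in your Tris buffer. Hold at 37°C for 30 minutes. Prepare a RecA-free mix too.
5. Film each well for 15 minutes, then rinse with buffer lacking RecA and nucleotide.
6. Divide the remaining tethers by all encounters longer than 200 ms. Active protein should give roughly 10–20%, and the control about 1–3%. If the control is high, repurify the target.
7. Track the survivors and keep those whose Brownian motion matches a full-duplex standard on the same beads, typically about two thirds.

Rank the batches by these products per encounter, using one preparation of tailed target for all of them.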